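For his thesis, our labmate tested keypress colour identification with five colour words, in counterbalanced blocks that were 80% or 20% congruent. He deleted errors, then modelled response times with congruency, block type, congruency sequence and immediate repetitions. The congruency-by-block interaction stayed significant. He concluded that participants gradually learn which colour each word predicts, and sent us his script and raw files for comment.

The conclusion is premature, because memory for a single episode can mimic both gradual learning and sustained control. Seeing a word brings back the response from its latest appearance. With five words, that appearance usually lies further back than his covariates reach.

The retrieved response is right on about 80% of congruent and 5% of incongruent trials in his mostly congruent block, against 20% of each in the other. He should expect an interaction of three quarters of the matching benefit from this alone.

He must return to the raw files, since deleting errors removed some latest appearances. Within each participant and block, he should link every word to its last showing and code +0.5 when the response given there is required again, otherwise −0.5. Only then should he drop unlinked trials and those with current, preceding or linked errors. Next, he should fit his multilevel model to the remaining rows with and without that code.

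Support for this account varies among labs, so he should verify the predicted shrinkage. If nothing remains, the latest episode suffices. Anything left could be either learning or control.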